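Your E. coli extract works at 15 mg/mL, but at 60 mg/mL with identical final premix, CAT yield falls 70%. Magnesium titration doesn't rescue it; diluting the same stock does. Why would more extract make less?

My best bet is that your premix has too little NTP for that much extract. The optimum tends to rise with extract concentration, possibly because dense extract consumes more nucleotide and ATP helps keep proteins soluble. Recovery on dilution argues against a damaged stock.

The optimum may differ for your extract and promoter, so test 1×, 2× and 3× NTPs at both concentrations, then retune magnesium, which NTPs bind. Here 1× is 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP. Expect extra NTPs to help the dense reaction but inhibit the dilute one.

If that fails, consider:

1. Fuel runs out, while phosphate and acids accumulate. Expect a fast start and an early plateau. Feed energy substrate and amino acids, or try a longer-lasting source such as 30 mM 3-PGA with 100 mM HEPES, retitrating NTPs.
2. The extract brings too much salt or a small inhibitor. Expect a slow start. Count its buffer in your final potassium concentration, and dialyze or desalt it.
3. The mixture is overcrowded, particularly if the premix contains PEG. This also slows the start and may aggregate CAT. Omit PEG, and compare total CAT on a gel with its activity.
4. Extra nucleases shorten template or mRNA lifetime. Use more plasmid or an RNase E-deficient Star extract.

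Sample both concentrations at 10, 20, 40, 60 and 120 minutes, checking pH and, ideally, ATP. In parallel, refeed a dense reaction at 20 minutes, and add a matching amount of the stock's 3 kDa filtrate to a dilute one. Rescue by feeding supports depletion, while inhibition by filtrate indicates carryover.

Extra NTPs are unlikely to take you much beyond your original yield. If you need more at 60 mg/mL, use continuous exchange. If density doesn't matter, titrate from 10 to 30 mg/mL and use the peak.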